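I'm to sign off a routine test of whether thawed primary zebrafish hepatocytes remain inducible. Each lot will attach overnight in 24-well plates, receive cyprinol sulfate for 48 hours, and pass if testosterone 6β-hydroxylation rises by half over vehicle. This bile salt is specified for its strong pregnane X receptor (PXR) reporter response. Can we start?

Our pass mark assumes that a big effect in a substitute cell means a big effect in ours. That can break down when the destination cell is better at eliminating the stimulus. Hepatocytes might do that to a bile salt. Whatever the cause, cyprinol sulfate raises this activity by only about a fifth at best, so we would throw away healthy lots.

I can trust the reporter for approximate doses, but not for which inducer goes highest. Even androstanol, which outdoes phenobarbital there, gives only about half of phenobarbital's activity in hepatocytes. Fish having no constitutive androstane receptor is thus no reason to exclude the barbiturate.

Before signing, I'll substitute phenobarbital, try 2–3 mM for 48 hours on fresh cells with a viability check, and reset the pass mark from the response those cells actually give.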